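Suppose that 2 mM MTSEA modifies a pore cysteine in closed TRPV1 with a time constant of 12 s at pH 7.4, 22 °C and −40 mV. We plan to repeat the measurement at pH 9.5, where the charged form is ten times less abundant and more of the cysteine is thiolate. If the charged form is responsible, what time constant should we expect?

The prediction rests on one measurement at a high input. Responses often flatten at high input because something else limits them, and can then withstand a substantial cut. Platelets with their myosin partly inhibited pull half as hard yet look normal, probably because building their shape takes little myosin activity.

Here charged reagent is what falls, and modification rate may conceal the fall. Proportional scaling gives 120 s, which would then overstate the slowing. Multiplying the rate by the gain in thiolate could err in the opposite direction.

Millimolar MTSEA nearly saturates modification at one TRPV1 site, apparently because a slow conformational change must expose the cysteine, and a tenfold drop slows it only about twofold. The evidence is limited, so provisionally expect 24 s. Allow 100 to 120 s of cumulative exposure, extending it if no plateau appears. For a firm prediction, test 2 and 0.1 mM at both pH values, and fit the time constant against inverse charged concentration with the intercept free.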